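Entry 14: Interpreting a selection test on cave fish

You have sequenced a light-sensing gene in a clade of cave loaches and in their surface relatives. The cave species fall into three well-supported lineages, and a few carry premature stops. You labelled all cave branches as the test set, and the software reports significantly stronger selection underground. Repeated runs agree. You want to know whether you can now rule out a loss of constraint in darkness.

**Possible cause.** RELAX fits ω(test) = ω(reference)^K, where ω is dN/dS, with one K for all test branches. One lineage can push K above 1 (intensification) while another is significantly relaxed. Repeatable runs cannot exclude this, and the stops are a strong warning.

**Remedy.**

1. Verify the stops, map them onto the tree, inspect the alignment and mask disrupted codons.
2. Test each cave lineage separately, including its internal branches. This is the decisive step. Specify the same surface reference every time, and leave the other cave lineages unlabelled.
3. Correct for three tests, then compare K estimates as well as p-values.
4. If directions agree, keep the pooled summary. If they conflict, report each lineage and withdraw the general claim. Repeat the pooled run without the apparent driver.
5. Rerun without pseudogenes to learn whether intact copies are also relaxed.

**Cautions.** Do not divide down to a few short branches, because power falls. A nonsignificant lineage remains unresolved, and K below 1 does not prove that the gene has stopped working.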